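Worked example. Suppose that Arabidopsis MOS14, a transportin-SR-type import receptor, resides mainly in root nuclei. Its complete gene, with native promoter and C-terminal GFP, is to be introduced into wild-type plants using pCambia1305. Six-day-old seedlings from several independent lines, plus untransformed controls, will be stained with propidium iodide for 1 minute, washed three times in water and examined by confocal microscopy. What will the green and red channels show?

Propidium iodide is excluded by intact plasma membranes, so a one-minute stain marks the walls of living root cells and reaches nuclei only in damaged ones. GFP will follow MOS14 wherever its native promoter is active.

Could a tag at the cargo-binding end disable the receptor and give a misleading location? To change the picture, it would have to alter how MOS14 itself travels. Receptors of this family cross nuclear pores by binding nucleoporins along their outer surface, with or without cargo, and bind Ran mainly through their N-terminal region. Even a fusion that held cargo poorly should therefore still reach the nucleus, and the plants' own MOS14 keeps the cells normal.

The red channel will show a network of cell outlines in all seedlings. The green channel will show nuclei within those outlines in the transgenic lines, most clearly at the root tip, with little cytoplasmic signal and some variation in brightness between lines. Untransformed roots will show only faint autofluorescence. Merged transgenic images will show green nuclei inside red-outlined cells.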